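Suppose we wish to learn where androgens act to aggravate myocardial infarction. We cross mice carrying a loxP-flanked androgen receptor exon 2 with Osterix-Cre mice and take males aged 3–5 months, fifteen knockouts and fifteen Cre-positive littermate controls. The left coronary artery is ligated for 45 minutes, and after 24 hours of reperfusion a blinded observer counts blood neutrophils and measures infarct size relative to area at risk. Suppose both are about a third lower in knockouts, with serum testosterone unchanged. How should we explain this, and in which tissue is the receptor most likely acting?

Let's follow the androgen first. Serum testosterone is unchanged, so we are looking at a lost response to it. Osterix-Cre removes the receptor from osteoprogenitors, their bone-forming descendants and much of the marrow stroma, while largely sparing blood cells. Both groups carry Cre, which accounts for the transgene's own skeletal effects.

Could we also be deleting the receptor in heart or spleen? This driver has some activity outside bone, but a cardiac explanation would need deletion in a substantial or influential population, and heart muscle is not a recognised major target. The spleen can supply leucocytes, but its stroma is not a major target either, and marrow holds the main neutrophil reserve. Both alternatives are unlikely, and a recombination PCR would check them cheaply.

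Now we follow the neutrophil. It matures in marrow, is held by stromal signals such as CXCL12, enters the blood after injury, and leaves for the reperfused heart or is cleared. Could our lower count mean that more cells entered the heart? That should worsen injury, and we see less. A smaller infarct could itself summon fewer neutrophils, but we would still need a route from bone to cardiac protection, and neutrophil supply is the simplest. Normalising to area at risk accounts for differences in the territory ligated.

The receptor is therefore most likely acting in osteoblast-lineage stromal cells of bone and marrow, where androgens promote neutrophil supply and thereby aggravate reperfusion injury. Neutrophil mediation remains an inference, which we could test by seeing whether depletion erases the difference in infarct size.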